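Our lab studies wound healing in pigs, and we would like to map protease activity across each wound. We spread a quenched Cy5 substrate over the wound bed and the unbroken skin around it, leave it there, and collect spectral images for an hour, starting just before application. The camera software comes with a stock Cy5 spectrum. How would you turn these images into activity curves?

Measure two probe spectra yourself. Uncleaved substrate glows, so the stock spectrum would report pooling as activity, even after baseline subtraction. Its emission may be shifted enough to separate. Sample intact probe on unbroken skin immediately after spreading, and activated probe on the wound at peak activation, subtracting each site's autofluorescence. Unmix nonnegatively with both, plus tissue and background, and plot the activated component. This is unproven in wounds, so check that the spectra differ beyond replicates and that an inhibitor suppresses the rise. If they are inseparable, use one spectrum with baseline subtraction and that control.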